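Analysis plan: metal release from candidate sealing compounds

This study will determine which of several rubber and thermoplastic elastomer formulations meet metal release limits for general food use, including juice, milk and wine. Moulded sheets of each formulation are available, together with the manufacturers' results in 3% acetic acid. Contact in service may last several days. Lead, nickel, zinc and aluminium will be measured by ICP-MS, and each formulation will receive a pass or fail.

Separate replicates of every formulation will spend ten days at 40 °C in 3% acetic acid and in 50% ethanol, at 2 mL per cm², with blanks for each liquid. The endpoint for each element will be the higher of its two concentrations. Passing requires every endpoint to meet its limit.

The manufacturers' results will exempt nothing, because ethanol can extract enough additional lead or nickel to overturn a comfortable acid pass. Acid is retained because it usually extracts more zinc and aluminium. Until ethanol results exist, milk and wine uses will be reported as untested.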